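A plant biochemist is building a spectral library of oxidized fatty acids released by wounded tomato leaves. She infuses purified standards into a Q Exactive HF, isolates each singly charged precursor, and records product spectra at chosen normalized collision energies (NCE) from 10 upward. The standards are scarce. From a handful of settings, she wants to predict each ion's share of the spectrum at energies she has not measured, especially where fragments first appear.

An ion's share depends on the energy actually delivered, U, whereas the operator controls only the setting, E. Write the share as I = f(U(E)).

Suppose delivery has a floor, so that U = k × max(E, E₀). Every setting below E₀ then gives the same value, f(kE₀). Such a floor is unproven, but it would explain why lipid mediator curves on this instrument are often flat below about NCE 18. Three consequences follow.

First, E₀ can be located by comparison, which is necessary because plant compounds may behave differently. Record replicates at 10, 18 and 20. Agreement between only the first two puts the edge near 18. Agreement among all three puts it higher, while a difference between 10 and 18 calls for lower points.

Second, extra settings below E₀ reveal nothing further about f. Rather than clustering near 10, cluster just past the edge: 10, 18, 20, 22, 24, 27, 32 and 40.

Third, a smooth function follows this corner poorly. Fit each ion's share from the edge upward, for example with a shifted, scaled log-normal, and enter predictions in the library only above E₀. The onset of any fragment already present on the plateau remains unknown.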